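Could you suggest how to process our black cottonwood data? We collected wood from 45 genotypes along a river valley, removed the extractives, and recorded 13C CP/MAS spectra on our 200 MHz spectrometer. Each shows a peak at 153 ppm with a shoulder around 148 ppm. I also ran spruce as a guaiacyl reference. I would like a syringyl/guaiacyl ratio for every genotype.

Fit the peaks, and do not subtract the spruce. Subtraction roughly preserves rankings but about halves S/G and narrows its spread, probably because spruce's own 153 ppm shoulder cancels real syringyl signal.

Place pseudo-Voigt peaks at 153 ppm for S and at 148.5 and 146.5 ppm for G, plus any overlapping neighbors. Refine them on one representative cottonwood, fix positions, widths and shapes, and fit only amplitudes thereafter. Divide the S area by the summed G areas. Results vary between laboratories, so check several genotypes by HSQC.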